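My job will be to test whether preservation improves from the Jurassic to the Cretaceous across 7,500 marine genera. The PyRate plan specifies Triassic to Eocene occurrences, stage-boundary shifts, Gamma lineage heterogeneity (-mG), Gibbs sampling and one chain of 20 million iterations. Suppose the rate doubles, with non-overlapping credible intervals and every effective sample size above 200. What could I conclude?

Most people would ask about edge effects, but the occurrences run well past both ends of my interval.

I'm less comfortable that every assurance comes from the same chain. When a search stays in one neighbourhood, its statistics describe that neighbourhood and understate the uncertainty outside it. Simulations of cyclic peptides can keep returning the same wrong shape because escape takes two backbone angles flipping at once.

I don't know of an equivalent barrier here, but Gibbs with -mG can falsely converge on datasets this large, and poor mixing is the probable reason. Replicates can each hold steady at very different preservation rates. My doubling might therefore belong to this chain alone. I couldn't tell whether it was too high or too low, and might invent a geological explanation for it.

So I'd conclude nothing yet. I'll take out -mG, since Gibbs then tracks Metropolis-Hastings almost perfectly, and confirm that agreement on a manageable subset. The write-up must say that I ignore differences among lineages. I'll run ten age-randomised replicates, starting at 10 million iterations with 10% burn-in and extending until all effective sample sizes exceed 200. Then I'll lay their stage rates over one another, and report the rise only if they agree on it.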